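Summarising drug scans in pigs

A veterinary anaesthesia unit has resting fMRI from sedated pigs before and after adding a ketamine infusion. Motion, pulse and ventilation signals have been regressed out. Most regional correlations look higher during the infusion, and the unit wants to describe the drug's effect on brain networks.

Verify the direction first. Drug-related artefacts can survive physiological regression, and removing them can turn widespread increases into decreases. Evidence in pigs is thin, so check directly. Run spatial independent component analysis (ICA) per scan, add the noise time courses to your existing regression, and compare increases and decreases with and without them. Then phase-randomise the ICA and physiological regressors (|r| < 0.1 against the originals) and add them to a motion-and-tissue model. If increases remain, regressor count does not explain a flip. Favour ICA but report both, because it can remove neural signal.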